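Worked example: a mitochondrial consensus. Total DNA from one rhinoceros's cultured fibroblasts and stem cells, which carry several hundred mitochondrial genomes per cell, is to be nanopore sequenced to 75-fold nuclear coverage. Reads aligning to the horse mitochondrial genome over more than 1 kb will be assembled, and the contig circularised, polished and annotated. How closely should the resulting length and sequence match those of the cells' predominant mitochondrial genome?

Nuclear insertions of mitochondrial DNA could pass the 1 kb filter, so their contribution needs estimating. At 75-fold nuclear coverage, each copy per diploid cell contributes about 38-fold. Several hundred mitochondrial genomes therefore give roughly 10,000–20,000-fold coverage, against 75-fold for a homozygous insertion. Even with a severalfold loss of mitochondrial DNA during preparation, dozens of insertions sharing the same alternative base would be needed to rival it. That is unlikely, and long insertion reads often reveal themselves through nuclear flanks.

The horse bait should introduce little bias. It is similar enough to capture rhinoceros reads, and assembling those whole reads recovers divergent stretches, including the control region, without copying horse sequence.

Depth removes random nanopore errors, but can leave systematic homopolymer errors. Control-region tandem repeats may also vary among molecules, although reads spanning them should identify the commonest length.

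The consensus should therefore match the predominant mitochondrial genome very closely, giving one circle of roughly 16.8 kb with probably around 99.9% identity or better. Remaining differences should be a few small indels and perhaps some uncertainty in repeat number, with no appreciable distortion from nuclear copies.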